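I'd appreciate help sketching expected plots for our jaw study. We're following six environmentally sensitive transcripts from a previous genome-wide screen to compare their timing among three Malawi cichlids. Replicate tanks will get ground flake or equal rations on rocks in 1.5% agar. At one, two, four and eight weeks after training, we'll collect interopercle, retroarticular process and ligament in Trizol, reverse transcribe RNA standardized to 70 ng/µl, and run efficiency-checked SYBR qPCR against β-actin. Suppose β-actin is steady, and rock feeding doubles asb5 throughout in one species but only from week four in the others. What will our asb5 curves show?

Plotted as rock-fed relative to flake-fed expression, one species will sit near 2 at all four times. The other two will sit near 1 at weeks one and two, then rise to about 2 at weeks four and eight.

With steady β-actin and efficient amplification, a doubling lowers ΔCt by about one cycle. Choosing known responsive genes would matter if you were generalizing to the whole bone regulatory network, but it cannot change how asb5 itself behaves or is measured. Sketch one flat, elevated line and two delayed rises, with their onset falling between the week-two and week-four samples.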